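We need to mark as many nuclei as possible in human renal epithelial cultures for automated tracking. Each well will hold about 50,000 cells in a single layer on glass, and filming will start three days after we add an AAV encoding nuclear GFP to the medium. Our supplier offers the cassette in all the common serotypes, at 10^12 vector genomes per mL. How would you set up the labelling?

People usually fret about vector penetrating the sample, but in a single layer every cell already faces the medium.

What remains open is a choice among carriers that look interchangeable in a catalogue. They can differ enormously in a given cell type, and trying just the best-known ones can mislead, because the winner of a short list may still be poor.

If you compared AAV2 with AAV9, for instance, AAV2 would probably win while leaving about nine nuclei in ten unmarked. You might accept that as the limit of AAV and lose most of your tracks.

Make AAV6 your first candidate, since it can label almost the entire layer. This is known from limited observation, and the suggestion that receptors account for it hasn't been tested. Pilot it against AAV2 with the same cassette at 100,000 genomes per cell. For 50,000 cells, that is 5 × 10^9 genomes, or 5 microlitres of stock per well. At 72 hours, measure the green fraction of live single cells, using an untreated well to set the gate. Then reduce the dose of the better vector to the lowest that still marks enough nuclei and leaves the cells healthy.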